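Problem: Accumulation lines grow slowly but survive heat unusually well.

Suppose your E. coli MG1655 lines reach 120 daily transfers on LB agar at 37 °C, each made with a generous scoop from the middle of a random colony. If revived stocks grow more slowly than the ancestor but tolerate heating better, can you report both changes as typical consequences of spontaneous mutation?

Possible cause: The scooping may have contributed. In this system, repeated center picks give slower-growing lines with better heat and ethanol survival than edge picks. Random colony choice and single-cell bottlenecks do not prevent the difference, and it persists after freezing and regrowth.

Diagnosis: If edge-picked lines were passaged in parallel, measure growth rate and survival after 1 h at 50 °C in both sets. With a position effect, expect your center lines to be slower and to survive better, and report that difference as dependent on sampling. The ancestor cannot replace this comparison, because accumulation lines tend to slow down anyway.

Correction: For new lines, mark each plate before spreading and harvest the colony nearest the mark at a constant age. Disperse all of it in PBS, mix, and dilute to plate single colonies. Expect growth rates between those of center and edge lines.

Action: Without matched edge lines, report the present results with center picking stated as a possible bias, and start the next set from the frozen ancestor using whole-colony transfers.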